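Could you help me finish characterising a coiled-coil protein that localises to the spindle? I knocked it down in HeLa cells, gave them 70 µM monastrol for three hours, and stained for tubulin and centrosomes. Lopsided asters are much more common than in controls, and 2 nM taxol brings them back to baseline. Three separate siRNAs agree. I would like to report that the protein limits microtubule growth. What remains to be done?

You still need to find out which way it acts. Your result implicates it in spindle microtubule dynamics, but losing an assembly promoter can also give lopsided asters that taxol corrects. Agreement among siRNAs supports only specificity.

Start with regrowth. Ice control and knockdown cells for an hour, add warm medium, and fix a time course, including time zero to reveal cold-resistant remnants. Measure prometaphase spindle volume from z-stacks. Slower recovery after knockdown suggests that the protein supports assembly.

Next, incubate 1 µM purified protein with 1 mM GTP and 2.5–5 µM tubulin at 37 °C, at a concentration where buffer and BSA controls stay unassembled. Follow absorbance at 340 nm and confirm filaments microscopically. To look for inhibition, raise tubulin until controls assemble. Also test whether the protein protects polymer from cold.

Assign the role on which cells and biochemistry agree, even if it reverses your expectation. Evidence for such reversals is limited and varies between labs, so check your own case, and track mitotic EB3 comets before claiming any change in plus-end speed.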